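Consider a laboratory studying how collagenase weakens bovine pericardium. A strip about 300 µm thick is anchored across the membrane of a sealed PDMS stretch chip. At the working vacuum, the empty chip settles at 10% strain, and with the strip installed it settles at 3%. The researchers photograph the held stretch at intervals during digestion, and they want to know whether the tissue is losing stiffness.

Before choosing an analysis, ask whether the specimen resists enough of the load to show up. A soft epithelium often does not. The chip stretches almost equally with or without it, so photographs can miss serious damage. In that situation you would release the vacuum and compare the recovery time with that of the bare device, because cells can add damping while adding little stiffness. Experience with that approach varies between laboratories, so you would first test it on your own intact and stripped chips.

Now look at our numbers. Installing this collagen-rich strip cuts the strain to less than a third. The tissue plainly supplies much of the assembly's stiffness, and the photographs will serve us well.

So proceed in the ordinary way. Apply the same vacuum, wait for the spacing between landmarks to settle, and calculate strain as (L − L₀)/L₀. Plot that against digestion time beside a buffer-only control, and make sure the anchors have not slipped. If strain climbs toward the empty-chip value while the control holds steady, the pericardium is softening.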